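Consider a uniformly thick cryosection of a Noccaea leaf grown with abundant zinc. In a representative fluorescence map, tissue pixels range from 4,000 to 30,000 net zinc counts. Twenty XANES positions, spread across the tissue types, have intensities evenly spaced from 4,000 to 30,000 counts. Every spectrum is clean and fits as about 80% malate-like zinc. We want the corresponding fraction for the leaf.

At constant thickness, a pixel's net fluorescence is approximately proportional to its zinc content. The share of zinc represented by the spectra is therefore

w = (net counts of pixels in the sampled intensity range) / (total net counts).

Let f be a species' fraction within that range and f_rest its fraction outside. Adding the two contributions gives

f_bulk = w × f + (1 − w) × f_rest.

Because f_rest lies between zero and one, the answer lies between w × f and w × f + 1 − w.

Trouble arises when only enriched pixels yield usable spectra. Points on and off hotspots can then agree while w is small, and bulk XANES is needed to identify the dominant ligand.

Here, however, clean spectra extend down to 4,000 counts, the lowest intensity in the tissue, and cover the range above it. No dilute pool was skipped. Thus w is approximately one, the unknown term vanishes, and f_bulk ≈ f.

Average the fits as usual and report about 80% malate-like zinc, a category that can include citrate and hydrated zinc.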